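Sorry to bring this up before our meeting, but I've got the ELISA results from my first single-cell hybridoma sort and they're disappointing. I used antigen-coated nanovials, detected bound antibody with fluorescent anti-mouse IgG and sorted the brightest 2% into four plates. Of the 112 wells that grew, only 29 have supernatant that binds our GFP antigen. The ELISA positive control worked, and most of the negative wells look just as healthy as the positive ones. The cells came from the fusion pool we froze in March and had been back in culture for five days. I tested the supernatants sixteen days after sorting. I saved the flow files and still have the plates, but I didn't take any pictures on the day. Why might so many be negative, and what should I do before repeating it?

My best bet is a mixture of nonproducers coming through the sort and clones losing expression afterward, both common with an uncloned fusion pool. Your 29 positives are still a useful result. Expand and freeze them now, then subclone the best.

Before repeating, test all 112 supernatants for total mouse IgG, with a medium-only control. That helps separate these possibilities:

1. Wells without IgG probably contain nonproducers. Young hybridomas lose chromosomes, and nonsecretors can look perfectly healthy while overgrowing producers over sixteen days. A nonproducer can also share a vial with a secretor. Next time, load sparsely, around one cell per ten vials, image the wells after sorting and screen at days 7 to 10.

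2. Wells with IgG but no GFP binding suggest false positives at the sort. The brightest 2% will include background if true binders are rarer than that. In your flow files, see whether the gate held a distinct population or just a tail, and whether empty vials were bright too. Bright empties suggest antibody spreading between vials, so wash the cells well, dilute the vials and shorten secretion to 30 to 60 minutes. Also check for aggregates, signal from dead cells or surface IgG, and GFP spillover. A far-red secondary avoids that spillover.

3. Some IgG-positive wells may bind something that differs between the assays. Antibodies may recognize streptavidin or a tag on the vials, or a GFP epitope lost on plastic. Test a dozen of these supernatants on cell-free vials with and without GFP. Binding only with GFP means you may have more hits, so rescreen using biotinylated GFP on streptavidin plates.

For the repeat, set the gate against cell-loaded vials lacking antigen, select live, singly occupied vials and use single-cell sort mode. One of your confirmed clones makes a good positive control. If the yield stays low, bulk enrich the pool, let it recover for several days and then sort single cells.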